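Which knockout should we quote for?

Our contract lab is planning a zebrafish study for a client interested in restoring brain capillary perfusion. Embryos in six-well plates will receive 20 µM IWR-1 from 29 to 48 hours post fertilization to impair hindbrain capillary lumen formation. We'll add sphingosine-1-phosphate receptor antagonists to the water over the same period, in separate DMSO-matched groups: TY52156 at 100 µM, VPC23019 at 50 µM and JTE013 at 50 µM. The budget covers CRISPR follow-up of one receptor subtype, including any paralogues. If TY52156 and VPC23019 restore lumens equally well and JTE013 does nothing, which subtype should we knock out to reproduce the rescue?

Going by the labels, we would pick S1PR3: TY52156 is sold as an S1PR3 antagonist, VPC23019 blocks S1PR1 and S1PR3, and JTE013 targets S1PR2. But that overlap identifies the receptor only if TY52156 stays selective in our embryos. Its preference is defined on mammalian receptors, and 100 µM is roughly a thousand times its binding constant at S1PR3. Limited uptake could lower the tissue concentration considerably, but we have nothing showing that it lands in a selective window for the fish receptors.

So blockade of S1pr1 by both compounds would give us the very same pattern. Equal rescue does not separate the readings, since both drugs could simply reach the same ceiling. A solvent effect is covered by the matched DMSO groups, and a shared unrelated target is less likely for two such different molecules. The JTE013 result counts against S1pr2, assuming the drug gets in, but says nothing about the other two.

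That leaves biology to break the tie. IWR-1 suppresses Wnt signalling while hindbrain capillaries are connecting and opening lumens, which requires remodelling of VE-cadherin junctions. S1pr1 is the dominant endothelial subtype and regulates those junctions through Rac1. If Wnt normally restrains that activity until connections are complete, removing S1pr1 would relieve the defect. S1pr3 has a less direct claim on this process, and its case rests mostly on selectivity that we cannot assume at this dose.

We should quote for knocking out s1pr1, scoring rescue under the same IWR-1 exposure. I think it is clearly the better bet, though not certain. The quote should state the risk that TY52156 at 100 µM blocks both subtypes, so the drug results alone do not identify the receptor.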